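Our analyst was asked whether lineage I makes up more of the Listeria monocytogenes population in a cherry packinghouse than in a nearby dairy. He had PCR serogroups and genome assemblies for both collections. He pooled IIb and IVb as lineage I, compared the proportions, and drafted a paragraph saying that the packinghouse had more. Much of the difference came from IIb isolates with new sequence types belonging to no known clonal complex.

This draft could overstate lineage I in the packinghouse and report a difference that does not exist. Lineage III can be plentiful in fruit facilities, and some of its strains type as IIb because they carry ORF2819. How often is uncertain, so he should check these isolates directly.

He should build a neighbor-joining tree from core-genome MLST allele differences, with references from lineages I through IV, and assign each new type by clear clustering, whatever its serogroup. Then he can recalculate both proportions, listing unresolved isolates as unconfirmed.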